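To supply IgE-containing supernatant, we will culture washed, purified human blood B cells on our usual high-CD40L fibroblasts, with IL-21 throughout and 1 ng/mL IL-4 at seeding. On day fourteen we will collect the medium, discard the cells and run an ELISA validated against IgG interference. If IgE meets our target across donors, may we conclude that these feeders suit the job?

The ELISA validation disposes of the worry that IgG could inflate the signal. The plan does combine a strong growth stimulus with a differentiation cue, and such inputs can antagonise each other. Specifically, IL-4 can reduce B-cell survival and expansion, while high CD40L worsens that loss and delays IgE secretion. Plentiful low-expressing feeders would be preferable if you needed live cells or antibody in the first week.

You need only secreted IgE, however, and you collect on day fourteen. By days eleven to fourteen, high-CD40L cultures match or exceed low-CD40L cultures on that measure. Meeting your target would support exactly the conclusion you propose, so proceed with your usual feeders.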